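Dear colleague,

Seeing haemoglobin RNA in a singly sorted white blood cell, you might decide that the cell made it. Probably a small red cell rode along, unnoticed by a sorter looking for nuclei, and two cells were recorded as one. Any method that accepts an object as an individual can miss its companions in this way. That brings me to your proposal.

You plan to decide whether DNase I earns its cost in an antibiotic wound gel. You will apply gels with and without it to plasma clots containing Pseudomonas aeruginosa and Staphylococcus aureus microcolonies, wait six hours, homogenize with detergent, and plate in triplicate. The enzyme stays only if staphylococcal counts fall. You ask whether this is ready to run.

Your decision assumes that every counted object holds equally many cells under both treatments, yet separating companions raises a count without adding anyone. A colony, like a sorted well, can start with several occupants. The difference is that your extra occupants are the very cells you want counted, and your ingredient may release them. DNase probably breaks up staphylococcal aggregates that survive even homogenization with detergent. You could drop it from the gel while it was helping.

Please revise the plan, because level or higher counts cannot yet show that the enzyme is dispensable. Include plain gel and gel with DNase alone, and count the rinses too. More colonies with DNase alone would point to dispersal, although growth could contribute. Then compare clumping in the actual homogenates. Should it differ, remove the antibiotic, split all samples, and give one half a brief enzyme digestion. Check that counts plateau, that a dispersed culture is unharmed, and that particle sizes now agree across gels. Base your costing on those counts.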